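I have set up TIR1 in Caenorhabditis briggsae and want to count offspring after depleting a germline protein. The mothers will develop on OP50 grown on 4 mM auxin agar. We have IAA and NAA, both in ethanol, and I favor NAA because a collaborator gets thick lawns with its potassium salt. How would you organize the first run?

Brood counts come from mothers turning food into eggs, so a sparse lawn can mimic a germline defect. At 4 mM, expect either ethanol stock to support less bacterial growth than the salt, K-NAA, in water. Sharing an active ion does not make NAA equivalent to it. Support for this is only qualitative, so compare equally seeded plates first.

Then count pilot broods on both aqueous K-NAA and IAA, with plain and ethanol-matched controls respectively, and include untagged mothers throughout. Either auxin might reveal a defect that the other misses, so try both before accepting normal fertility.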